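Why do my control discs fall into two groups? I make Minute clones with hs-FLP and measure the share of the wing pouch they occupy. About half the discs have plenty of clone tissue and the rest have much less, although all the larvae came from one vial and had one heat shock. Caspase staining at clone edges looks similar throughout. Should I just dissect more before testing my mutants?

Two equally sized groups among siblings suggest males and females. Minute coverage is substantially lower in males, without a detectable difference in border apoptosis, so more pooled discs will only reproduce the split. Sex your next larvae before dissection to confirm it. Then compare mutants with controls of the same sex and heat shock, or a female-rich sample could pass for rescue. Changing FLP is unlikely to help, since the gap persists with autosomal FLP and neutral clones lack it. Measure competitive death separately, as the apoptotic fraction of border losers.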